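Dear student,

Any step that keeps what is attached and removes what is loose selects among the things you hope to count. When the loose part contains the evidence of success, success gets underestimated.

Consider Bacillus growing on seedling roots in liquid. Clumping strains build thick coats, much of which falls off when the roots are rinsed for counting. A superb colonizer can therefore score no better than a mediocre one, and no care in plating will bring back the lost cells.

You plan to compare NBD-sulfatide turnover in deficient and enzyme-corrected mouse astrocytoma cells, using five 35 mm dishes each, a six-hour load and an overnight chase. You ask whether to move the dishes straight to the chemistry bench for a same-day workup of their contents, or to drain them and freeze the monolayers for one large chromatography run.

Draining is your root rinse, and the corrected cells are your strong colonizers. Nothing is being sheared off in your case: the cells export most of their fluorescent breakdown products. Still, the better they perform, the more you discard, and frozen monolayers would make the correction look feeble. Gentler handling helps with roots, but it cannot retain something already in the liquid.

Take the first route, and make the chase medium your turnover sample. Bind its lipids to conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), and dry them for the plate. When loading, treat this negatively charged lipid as though you were transfecting DNA, which gives three to four times the uptake of an albumin complex. Use 5 nmol in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD, for each dish.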